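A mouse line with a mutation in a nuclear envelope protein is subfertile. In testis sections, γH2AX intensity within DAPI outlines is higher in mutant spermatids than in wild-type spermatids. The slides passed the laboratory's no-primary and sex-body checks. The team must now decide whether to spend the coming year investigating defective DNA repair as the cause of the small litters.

**1. Does the result justify that project?**

Not yet. The antibody might also recognize developing acrosomes, which neither check would expose. This is unconfirmed, and laboratories' round spermatid findings conflict, so test it locally.

**2. What should come first?**

Co-stain acrosomes and examine confocal slices by stage. Only where signals coincide, subtract the acrosome, widened for optical blur, from the nuclear region. Compare identical steps, because elongation brings genuine γH2AX.

**3. What would support proceeding?**

The excess should survive rescoring and be corroborated by a different antibody and TUNEL.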